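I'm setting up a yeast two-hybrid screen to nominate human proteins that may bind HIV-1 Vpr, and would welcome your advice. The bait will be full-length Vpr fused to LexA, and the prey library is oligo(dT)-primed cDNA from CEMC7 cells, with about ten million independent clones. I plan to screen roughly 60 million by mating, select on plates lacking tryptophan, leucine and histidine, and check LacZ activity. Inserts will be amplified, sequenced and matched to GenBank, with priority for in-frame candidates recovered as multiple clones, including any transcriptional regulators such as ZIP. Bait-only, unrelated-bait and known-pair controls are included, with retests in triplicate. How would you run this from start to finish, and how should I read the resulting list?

Two-hybrid screening works best with soluble proteins that reach the nucleus, are tolerated by yeast and do not activate the reporters alone. Vpr is small, enters the nucleus and needs no glycosylation, so it largely fits. It can, however, slow yeast growth and has some transcriptional activity. Either would have to be strong enough to spoil mating or swamp selection, which your bait-only and known-pair controls should reveal. Milder effects are manageable with lower expression or 3-aminotriazole.

ZIP could also be an artefact of fused fragments meeting in a yeast nucleus. That would matter if you were claiming an association in human cells, but you are nominating candidates. Your unrelated bait should remove generally sticky preys, and Vpr and a nuclear regulator could plausibly meet, so I see no particular reason to discount it.

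I would go ahead as planned. Confirm bait expression and growth, and use a pilot mating to find the lowest 3-aminotriazole concentration that suppresses background. Then mate at scale, plating dilutions without tryptophan and leucine to count diploids. Sixty million diploids gives about sixfold nominal coverage, although rare transcripts and the amino-terminal regions of long proteins will be underrepresented. Pick colonies from triple selection over roughly three to seven days, restreak, test LacZ and sequence. Discard antisense and untranslated-region inserts, group the rest by gene, and retest recovered plasmids in fresh yeast against Vpr, LexA alone and the unrelated bait.

Rank highest the specific, in-frame hits with different, overlapping inserts, whose shared segment suggests a binding region. Identical clones count for less, and absence from the list says little. Expect a useful shortlist with some false positives. If ZIP meets these criteria, report it as a candidate Vpr partner and take it to co-immunoprecipitation in human cells.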